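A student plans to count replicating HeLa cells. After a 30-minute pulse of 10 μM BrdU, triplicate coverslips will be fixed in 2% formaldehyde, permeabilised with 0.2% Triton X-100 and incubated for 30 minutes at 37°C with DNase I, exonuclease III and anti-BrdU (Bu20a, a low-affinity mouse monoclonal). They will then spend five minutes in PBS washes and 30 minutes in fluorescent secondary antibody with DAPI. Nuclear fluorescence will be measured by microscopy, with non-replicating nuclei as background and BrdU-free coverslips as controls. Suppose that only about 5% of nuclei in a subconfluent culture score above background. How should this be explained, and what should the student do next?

A subconfluent HeLa culture should have roughly 30–40% of its cells in S phase, and 30 minutes in 10 μM BrdU is ample to label them. A score of 5% therefore means either severe growth arrest or failure to detect most replicating nuclei. Arrest on that scale is unlikely if the culture is expanding and shows normal mitoses.

Insufficient digestion could leave BrdU hidden in duplex DNA, particularly after formaldehyde fixation. However, DNase I nicking followed by exonuclease III resection is a workable way to expose it, provided the enzymes are active and have their divalent cations.

The weaker point comes afterwards. During the primary incubation, free antibody continually replaces any that dissociates. Washing removes that supply, and a low-affinity antibody must then stay bound through five minutes in PBS and 30 minutes in secondary. For illustration, a two-minute half-life would leave under a fifth bound after the washes alone. Secondary antibody can stabilise the remainder by bridging, but cannot recover what has washed away. Only the most heavily labelled nuclei would clear the threshold, while BrdU-free controls would look perfectly clean.

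The 5% is most likely an undercount caused by Bu20a dissociation. The student should repeat the staining, rinsing for only seconds after the primary and immediately post-fixing, for example in 0.2% formaldehyde for 10 minutes, before washing and adding secondary. Recovery to roughly 30–40%, alongside low counts with the original procedure, would confirm this. If both remain low, an EdU pulse would distinguish poor BrdU exposure from reduced replication.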